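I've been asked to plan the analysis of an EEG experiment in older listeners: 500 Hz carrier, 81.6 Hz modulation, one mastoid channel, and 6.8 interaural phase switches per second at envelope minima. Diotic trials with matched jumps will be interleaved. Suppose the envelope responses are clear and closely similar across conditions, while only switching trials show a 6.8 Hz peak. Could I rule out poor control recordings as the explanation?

One rate is a whole multiple of the other, so two responses will share a bin and be read as one. To mislead me, though, the unwanted contributor needs appreciable strength there. At 40.8 Hz it probably has that: the sixth switching harmonic is the likely reason that the envelope peak grows with switching, despite the suppression that isolated changes can cause.

My envelope sits at the twelfth harmonic, where the series has faded. With this carrier, channel and age group, that is the rate preferred for a quality check. I'll make the ordinary paired comparison, and take clear, matching envelope responses as good evidence that the controls were properly recorded.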